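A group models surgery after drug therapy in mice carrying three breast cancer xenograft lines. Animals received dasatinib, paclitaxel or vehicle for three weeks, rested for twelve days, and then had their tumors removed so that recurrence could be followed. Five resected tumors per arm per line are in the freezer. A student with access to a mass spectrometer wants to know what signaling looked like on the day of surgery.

**1. Should the dasatinib tumors resemble the controls after twelve days of rest?**

Probably not. The drug leaves plasma within hours, but single-dose kinetics are a poor guide to tissue treated for weeks. Src family kinases, their substrates and other dasatinib targets can stay underphosphorylated for one to three weeks. The student should predict a decrease and use the surgical specimens before treating more mice.

**2. How should she measure it?**

She should confirm that the tissue was frozen immediately, because ischemia changes phosphotyrosine, and record tumor sizes and dosing dates. After digestion and isobaric labeling, she enriches with phosphotyrosine antibodies and then metal affinity. Loading corrections come from channel medians of the immunoprecipitation supernatant, since centering the phosphopeptides could cancel a widespread drop.

Within each line, she computes log2(treated intensity / mean vehicle intensity) for every site. She then tests across lines with Benjamini–Hochberg correction and checks that the direction agrees in all three. She looks for Src family sites falling together with tensin, annexin, protein kinase C delta, CDCP1 and delta-catenin, and runs kinase enrichment on the decreased proteins. DDR1 and ephrin receptors should also drop, while paclitaxel should give a different pattern. Finally, she checks whether size, protein abundance or immune content accounts for the change.

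**3. What could she conclude from a decrease?**

It would show that signaling had not recovered by surgery, even if RNA sequencing found no common response. It would not prove dependence on Src, since growing tumors can also be suppressed. Kinase enrichment on sites more than 1.5-fold above the cohort mean in a line's vehicle tumors offers an unvalidated hint about dependence. Evidence for persistence is narrow and may not cover brief dosing or other drugs. Establishing its duration and cause would take timed collections and tumor drug measurements.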